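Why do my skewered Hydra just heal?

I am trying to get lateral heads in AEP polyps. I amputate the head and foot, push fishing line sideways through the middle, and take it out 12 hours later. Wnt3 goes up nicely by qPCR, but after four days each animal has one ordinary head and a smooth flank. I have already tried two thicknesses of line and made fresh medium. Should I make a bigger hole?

Switch to Basel or 105 before changing the wound. Both form ectopic heads under your conditions, while AEP gives essentially none. All three upregulate Wnt genes, so your qPCR only shows a response to injury.

The evidence is limited, so repeat your procedure with Basel and AEP side by side and count ectopic tentacles on day four. If only Basel responds, strain is the likely cause.

Should you try lengthwise threading for aboral heads, remove the oral half after the 12 hours, because a regenerating oral end suppresses them even in Basel.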